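To find out whether a compound makes insulin-producing cells divide, you can purify them from adult rats and dose them in serum-free culture. Glucocorticoids work if you start within three days. Wait nearly a week and the cells, though alive, can fail to respond. Nobody knows why.

The general point is that the waiting period belongs to the experiment. Cells arrive at a test already changed by it, and an active compound can look inert. Now consider a screening job.

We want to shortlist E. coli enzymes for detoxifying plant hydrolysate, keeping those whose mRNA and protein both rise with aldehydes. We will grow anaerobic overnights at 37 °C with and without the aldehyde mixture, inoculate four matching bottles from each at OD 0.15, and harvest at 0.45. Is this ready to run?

Here the wait happens in the overnight bottles, which supply a third of the final biomass. Their mRNA is replaced within minutes, but their stable proteins stay. And there is something about these bacteria that the rat cells couldn't tell you. Untreated fermenting cultures accumulate acetaldehyde and can switch on detoxification genes, while treated cultures may clear their aldehydes and ease off. We could discard our best candidates because the control began with more of them.

So higher mRNA with flat protein, this early, may reflect the control's inheritance. The evidence is indirect, but matching the media is no protection, and finding no classic stationary-phase genes is no acquittal. The rat cells need an earlier start, whereas ours need more growth. Keep the precultures exponential for about eight doublings, enough to bring a twentyfold starting level within 10% of normal. Save both inocula, and measure any discordant enzyme in each before striking it off.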